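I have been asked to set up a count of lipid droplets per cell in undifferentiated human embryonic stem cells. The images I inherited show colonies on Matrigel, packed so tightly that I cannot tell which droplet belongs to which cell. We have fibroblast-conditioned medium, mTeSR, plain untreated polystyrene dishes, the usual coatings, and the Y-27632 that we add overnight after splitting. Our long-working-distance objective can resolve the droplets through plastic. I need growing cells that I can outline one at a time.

My first thought is to seed thinly on Matrigel and leave the Y-27632 in, but at 10 µM colonies persist there. Loosening them takes about 20 µM.

I would have dismissed the plain dishes as nonadhesive. However, Y-27632 does more than aid survival. ROCK keeps myosin II active by inhibiting myosin phosphatase, and the junctions depend on that activity. Blocking ROCK loosens them and, for reasons still unclear, lets the cells attach to untreated plastic in conditioned medium. With mTeSR they would not stick to that plastic, probably for lack of attachment factors. So I must choose dish, medium and dose together.

1. I will dissociate with trypsin-EDTA and seed about 10,000 cells/cm² on untreated polystyrene in conditioned medium with 10 µM Y-27632.
2. I will include the inhibitor in every feed.
3. I will image the dish floor on days 2–3, looking for compact, separate cells with large nuclei.
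4. I will passage every 3–4 days, since small clusters appear by day 5. Doubling should take a little over 30 hours.
5. I will stain for Oct3/4 and E-cadherin. The contact index is the number of Oct3/4-positive cells with linear E-cadherin at shared borders divided by all Oct3/4-positive cells. I will score about 50–100 cells in at least five areas, in three independent experiments, and settle dose and density against colony controls. A blot will not do, because total E-cadherin can stay unchanged.
6. I will confirm Oct3/4, Nanog and three-germ-layer potential, and check that colonies re-form on Matrigel without inhibitor.

The evidence comes from one laboratory and lacks karyotypes, so I will pilot our line and have it karyotyped. I also need to check whether these conditions alter the droplets themselves.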